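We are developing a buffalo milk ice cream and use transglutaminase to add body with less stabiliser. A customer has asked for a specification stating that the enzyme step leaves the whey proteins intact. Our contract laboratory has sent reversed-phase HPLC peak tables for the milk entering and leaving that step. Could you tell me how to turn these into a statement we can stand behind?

Those tables cannot support “intact” on their own. Cross-linking can swell whey peaks while depleting the actual monomers, most likely through products emerging at the same time. Do not assume buffalo milk is exempt.

Send the laboratory equally heated samples containing no enzyme, half your dose and your full dose. Request non-reducing SDS-PAGE on a 4–20% gel, with milk protein standards and calibrated densitometry. If whey monomers fall as dose climbs, drop the claim. Otherwise, specify treated/control monomer retention with its uncertainty, without promising native folding.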